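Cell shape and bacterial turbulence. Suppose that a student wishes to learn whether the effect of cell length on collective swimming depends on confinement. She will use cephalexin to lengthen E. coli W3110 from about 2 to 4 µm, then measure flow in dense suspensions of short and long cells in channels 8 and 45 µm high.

Cephalexin can make wild-type cells much stickier as well as longer, confounding the comparison. She should prepare both lengths from the Antigen 43 deletion, Δflu, which has been used successfully, although the cause of the added stickiness remains unsettled.

Normal swimming does not demonstrate dispersal. She must wash both samples alike and watch them at her highest volume fraction, for the full measurement time, for clusters that remain joined. With dispersed cells at matched volume fraction, doubling length weakens collective motion at 45 µm and leaves it unchanged at 8 µm. She should proceed once both samples stay dispersed.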